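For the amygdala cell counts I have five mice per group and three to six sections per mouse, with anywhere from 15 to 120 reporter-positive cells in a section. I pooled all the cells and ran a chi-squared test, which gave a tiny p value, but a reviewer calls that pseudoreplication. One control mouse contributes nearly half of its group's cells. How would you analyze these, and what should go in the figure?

The reviewer is right, because cells from one mouse aren't independent and your sample size is five per group. I'd calculate one value per mouse and compare the groups with Welch's t-test. I'm assuming your outcome is the proportion of reporter cells positive for a second marker.

1. For each mouse, sum the double-positive cells across sections and divide by the total reporter cells. This avoids giving a 15-cell section the same weight as a 120-cell one. If your outcome is abundance, use total cells divided by total area sampled.
2. Compare the five values with the other five, and report the difference, its 95% confidence interval and the exact p value. Your large control mouse now counts once, like the others.
3. Check that mouse for a bigger injection, spread outside the amygdala or different rostrocaudal sampling. Keep it unless it fails a technical criterion applied to every animal, and report whether leaving out each mouse in turn changes the conclusion.
4. Plot every mouse as a prominent dot, with group means and confidence intervals. Sections can appear as faint dots behind them, but shouldn't contribute to the error bars. Add representative images with the counting boundary outlined, state n = 5 mice per group in the legend, and supply section and cell counts per mouse in a supplement.

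A binomial mixed model is a good alternative if denominators are very small in some mice or you need to adjust for section level. In lme4, use glmer(cbind(pos, neg) ~ group + (1|mouse) + (1|mouse:section), family = binomial). With only ten mice its default p values can be optimistic, so use a parametric bootstrap. Choose your primary analysis before comparing results.

Expect a much larger p value. If it's no longer significant, report the effect and its uncertainty without claiming the groups are equivalent, and tell the reviewer you've reanalyzed with the animal as the experimental unit.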